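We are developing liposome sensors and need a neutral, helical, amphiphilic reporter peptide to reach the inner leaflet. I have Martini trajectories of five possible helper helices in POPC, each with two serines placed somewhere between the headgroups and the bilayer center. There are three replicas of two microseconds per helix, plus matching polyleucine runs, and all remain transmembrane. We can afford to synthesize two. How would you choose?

The usual choice would be the two that admit the most water, but that favors serines at intermediate depth. Central polar residues generally help more, because they lower the tail density in the core, and they do so without wetting it.

Base your choice on the tails. In each frame, count tail beads within 2.0 nm laterally of the helix and 0.5 nm above or below the bilayer center. Average the counts and subtract each design's value from the polyleucine value. A larger deficit marks a more promising helper.

Then count water within 2.5 nm laterally and 2.0 nm of the center, and use the excess over polyleucine to separate similar candidates. Expect gaps as small as a few percent. If your replicas cannot resolve them, take the deeper serines, even if they look dry.

This approach has a mixed record across groups and may not suit your liposomes. Before paying for synthesis, compute the reporter's crossing barrier with your two picks and with the wettest helix.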